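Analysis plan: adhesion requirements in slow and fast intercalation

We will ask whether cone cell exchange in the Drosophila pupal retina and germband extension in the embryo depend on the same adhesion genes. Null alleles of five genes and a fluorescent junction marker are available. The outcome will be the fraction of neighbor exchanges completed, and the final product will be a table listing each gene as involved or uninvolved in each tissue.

Normal results under uniform loss will be entered as "finishes when all cells are depleted." They cannot support "uninvolved," because retinal exchange largely tolerates Hibris knockdown throughout the quartet but fails in a sizeable minority of clusters when only the separating cells are depleted.

Each gene with a normal retinal result will proceed to marked homozygous clones. We will genotype all four cone cells and both primary pigment cells, since Roughest loss from that outer pair disrupts most exchanges. Strata will be defined by the number of mutant cells, zero to two, in each of the separating, joining and surrounding pairs. They will remain unpooled to avoid diluting defects.

Scoring will begin when wild-type clusters in the same retina have rearranged. The primary contrast will be each mixed stratum's defective fraction minus that of clusters with all six cells mutant. An excess will identify an effect masked by uniform loss.

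Such masking is known for Hibris and Roughest in the slow retinal exchange, but is not established for fast, myosin-driven intercalation. In both columns, we will reserve "uninvolved" for genes also cleared by mosaics scored by position.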